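Three extra bases in a bacterial gene's repeat leave its reading frame intact, so the gene is routinely scored as active. They also add an amino acid, which can eliminate detectable enzyme function for reasons still unknown. Unfamiliar repeat lengths therefore remain unresolved until someone assays the enzyme's product.

The difficulty is general. Evidence that a necessary condition has been met says little about the conditions that follow it, and a tally based on that evidence includes failures.

Worked case.

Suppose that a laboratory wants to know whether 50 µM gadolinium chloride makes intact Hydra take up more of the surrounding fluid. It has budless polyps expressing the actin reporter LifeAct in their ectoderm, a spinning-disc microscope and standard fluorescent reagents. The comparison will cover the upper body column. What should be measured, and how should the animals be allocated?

The reporter makes cups easy to count, but a cup is only a prerequisite for engulfment. It corresponds to the preserved reading frame, and a filled vesicle corresponds to the enzyme's product. If treatment disturbs the passage from one to the other, cup counts will announce an uptake gain that has not been demonstrated.

In intact Hydra, this dose does markedly increase cups without detectably increasing filled macropinosomes after a 20-minute pulse. The evidence is narrow, and either unsuccessful closure or poor acidification of the vesicles could be responsible.

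Measure cargo, therefore, and allocate as many treated animals as controls, using at least three independent preparations of about ten per condition. Pulse with 5 µg/ml pHrodo dextran for 20 minutes, wash, relax in 2% urethane and image immediately. Since pHrodo needs acidity to brighten, check any disagreement with a pH-insensitive dextran. Claim increased uptake only if retained cargo increases.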